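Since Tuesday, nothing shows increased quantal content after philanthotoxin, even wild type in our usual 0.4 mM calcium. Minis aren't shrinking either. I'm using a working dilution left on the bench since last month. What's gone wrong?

Your philanthotoxin has almost certainly gone off. Unchanged minis mean the receptors aren't being blocked, so there is nothing to compensate for. A month at room temperature gives dilute toxin time to degrade or stick to the tube.

Discard it and dilute a frozen stock to 20 µM in fresh saline. Treat two or three wild type larvae for ten minutes alongside vehicle controls, using just a dorsal incision, with the body wall unstretched. Then finish dissecting, rinse and record in your usual 0.4 mM calcium. Minis should roughly halve while EPSPs stay near control size.

If the minis still don't shrink, check the dilution arithmetic and make sure the solution gets inside the incision. After that, suspect the stock, especially if it has been repeatedly thawed, and open a new vial. If minis shrink but quantal content doesn't rise, the toxin is working, and overstretching during incubation is the likeliest problem.

Set aside the treated recordings since Tuesday as failed treatments. Check mini amplitudes in earlier experiments with that dilution too, because potency may have faded gradually. Untreated recordings should be fine.

From now on, keep single-use stock aliquots in low-binding tubes at -20 °C, protected from light, and dilute on the day.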